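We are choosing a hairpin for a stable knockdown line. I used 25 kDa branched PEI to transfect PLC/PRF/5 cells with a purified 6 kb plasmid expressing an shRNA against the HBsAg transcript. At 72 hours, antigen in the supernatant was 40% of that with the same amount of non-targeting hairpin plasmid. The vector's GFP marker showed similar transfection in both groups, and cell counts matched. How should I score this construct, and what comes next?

Score it as 60% knockdown against the non-targeting hairpin plasmid and take it forward. The calculation is the usual one, 1 − 0.40.

Branched PEI can lower secreted HBsAg independently of sequence when it carries short DNA, particularly pieces of around 30-40 nucleotides. Your cargo is a 6 kb plasmid, and PEI with plasmid does not share that behavior. The short hairpin is transcribed inside the cell and is never part of the transfection complex. You therefore have no reason to add short DNA controls or change reagents.

Repeat the transfection on independent days, calculate knockdown within each run, and report the mean and spread. Confirm by RT-qPCR that the target transcript falls, as you would for any hairpin. Record the GFP-positive fraction too, because untransfected cells keep secreting antigen and can make a good construct look weaker. Then select stable populations with the targeting and control vectors in parallel, and compare their antigen output per viable cell over the same collection period.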